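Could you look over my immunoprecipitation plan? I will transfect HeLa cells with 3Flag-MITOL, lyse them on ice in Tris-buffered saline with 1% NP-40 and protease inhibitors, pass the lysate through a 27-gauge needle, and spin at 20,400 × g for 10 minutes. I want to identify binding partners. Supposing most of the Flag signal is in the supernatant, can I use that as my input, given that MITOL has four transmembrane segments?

Yes, that is where you should expect it. Supernatant MITOL needs careful interpretation when transfected HeLa cells are broken by needle without detergent. A substantial share then fails to pellet although microscopy shows the protein on mitochondria, and it is tempting to call that share cytosolic.

Your buffer contains 1% NP-40, which dissolves the membranes that hold MITOL. Its transmembrane segments become coated in detergent, so it stays in solution during the spin. This is ordinary solubilization, and you are making no claim about location from it.

Clear the lysate as planned and save a small aliquot as input. Incubate the remainder with anti-Flag beads in the cold, wash in buffer that still contains detergent, and elute. Take an empty-vector lysate through the same steps so that you can recognize proteins that bind the beads or antibody. Blot the input, unbound material and eluate for Flag to confirm capture, then send the eluates for partner identification.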